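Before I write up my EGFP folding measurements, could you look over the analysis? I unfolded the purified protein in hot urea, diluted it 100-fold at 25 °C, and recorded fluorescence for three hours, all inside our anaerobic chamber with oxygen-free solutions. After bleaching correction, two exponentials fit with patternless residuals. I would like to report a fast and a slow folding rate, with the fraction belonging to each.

Your analysis is appropriate. In aerated buffer, immature protein in a purified stock can apparently refold and then mature, supplying 10–20% of GFP recovery near 0.02 min⁻¹. That phase would need separating from folding. However, maturation requires oxygen, and your experiment had none, so the returning signal comes from chromophores that were already complete.

Keep F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)]. Report both rates with their uncertainties, and give the fractions as A1/(A1 + A2) and A2/(A1 + A2). You need neither a third term nor a separate maturation measurement.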